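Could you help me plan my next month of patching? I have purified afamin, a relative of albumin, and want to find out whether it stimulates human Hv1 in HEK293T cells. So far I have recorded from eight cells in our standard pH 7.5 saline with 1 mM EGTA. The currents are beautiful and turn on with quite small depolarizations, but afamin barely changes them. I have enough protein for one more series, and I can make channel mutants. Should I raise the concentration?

Take the EGTA out of your bath before spending more protein. By itself it lowers the half-activation voltage (V½) by something like 40 mV in HEK293T cells, and even albumin then looks inactive. That may explain why your channels open so readily.

1. Prepare a bath of 100 mM HEPES, 100 mM NaCl and 10 mM glucose, pH 7.5, adding no divalent ions. Exchange afamin into it. For pipettes, use 100 mM Bis-Tris, 100 mM NaCl and 10 mM glucose, pH 6.5.

2. Run a small pilot with bath alone, afamin, 1 mM EGTA, and afamin plus EGTA. Keep the EGTA in a separate aliquot and match every pH. This tells you how much it conceals.

3. From −60 mV, deliver 1.5 s steps up to +60 mV every 10 s. Using the reversal potential Vrev, compute G = I/(V − Vrev), then fit G = Gmax/[1 + exp(−zF(V − V½)/RT)]. Check washout, and use 500 µM albumin as your positive control.

4. If afamin works in plain bath, try H140A, which binds zinc much more weakly. An undiminished response argues against simple zinc scavenging. Losing the response in EGTA cannot settle this, since gating may just be saturated.

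5. Look for a contact by mutating the S3–S4 loop or exchanging it with that of an unresponsive homolog. Be careful with H193, which also coordinates zinc.

6. Test association by FRET or single-molecule colocalization, alongside an unrelated protein of comparable mass. Association may remain in EGTA even when the electrical response is gone.

A shift in plain bath will not prove binding on its own. We still do not know how chelators move gating, and metal removal could play a part. Masking is also much weaker in some preparations, such as sperm, so redo the pilot whenever you change cells or proteins.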